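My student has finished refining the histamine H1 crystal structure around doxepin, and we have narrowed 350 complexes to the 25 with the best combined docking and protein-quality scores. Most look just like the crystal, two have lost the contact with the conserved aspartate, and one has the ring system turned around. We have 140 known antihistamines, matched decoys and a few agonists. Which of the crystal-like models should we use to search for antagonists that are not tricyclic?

Keep the three odd ones in contention. What you dock into is the space doxepin leaves behind, and a reversed pose could leave room for the scaffolds you want. Crystal-like models may favor tricyclics and still do worse overall than the unrefined structure.

Fingerprint all 25 and the crystal by residue and interaction type. Group them hierarchically by Jaccard distance, which is one minus the ratio of shared interactions to those found in either complex. Start with a 0.6 cutoff, aiming for a handful of groups. Test each group's best scorer, even when it is the only member.

Put some antihistamines aside, then dock the remainder, the decoys and the agonists into these pockets and the crystal, saving the best of three runs. Compare early recovery against decoys and agonists separately. For each family, divide the fraction retrieved in the top 1%, 5% and 10% by 0.01, 0.05 and 0.10.

Pick whichever structure best enriches non-tricyclics, crystal included. The evidence only justifies giving odd poses a trial, so recheck your choice on the compounds you put aside.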